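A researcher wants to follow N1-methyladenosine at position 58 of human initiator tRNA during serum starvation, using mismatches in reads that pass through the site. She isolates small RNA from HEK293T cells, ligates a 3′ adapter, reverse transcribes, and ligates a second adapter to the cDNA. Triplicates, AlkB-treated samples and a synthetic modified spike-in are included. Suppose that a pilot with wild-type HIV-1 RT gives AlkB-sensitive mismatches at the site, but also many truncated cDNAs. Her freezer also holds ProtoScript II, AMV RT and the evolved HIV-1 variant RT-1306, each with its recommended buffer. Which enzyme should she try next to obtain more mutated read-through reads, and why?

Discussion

The quantity to increase is the number of cDNAs that both cross position 58 and carry a wrong base there. The methyl group blocks normal Watson–Crick pairing, so a polymerase may stop, insert the correct base anyway, or misinsert and continue. Only the last outcome provides the desired signal. The pilot's AlkB-sensitive mismatches show that this already happens with HIV-1 RT, although apparently inefficiently.

First, consider whether the truncations have a cause that changing enzyme would leave untouched. Initiator tRNA is tightly folded and carries other modifications, including m1G9 and t6A37. However, synthesis starts at the 3′ adapter and reaches position 58 after only about eighteen tRNA nucleotides, before meeting those obstacles. Because the second adapter is ligated to the cDNA, molecules that stop farther along are still captured and still report on the site. Full-length copying is unnecessary, and the stops that cost information are chiefly those at the methylated base itself.

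Second, compare the enzymes at that base. ProtoScript II is an M-MLV derivative whose reduced RNase H activity and greater thermostability help with long templates, but do little for extension from a damaged pair. AMV RT tolerates temperatures that loosen structure, yet heat cannot restore the blocked pairing face. Both would be expected mainly to stop. RT-1306 was evolved specifically to read through m1A while introducing mutations, which matches the requirement.

Third, ask whether that behaviour could spoil the measurement. Better bypass would be useless if it restored the correct base, but the variant was selected for misincorporation as well. Background errors could imitate methylation, but they would persist in the AlkB-treated samples. The mismatch fraction will not equal occupancy exactly, but she is comparing one sequence context across conditions, with a modified spike-in already tracking enzyme performance.

She should therefore try RT-1306 in its recommended buffer, keeping the existing design. It is very likely to give the most mutated read-through reads of the three.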